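To learn whether a bacterial trait needs a sensor kinase and its regulator, microbiologists knock out the genes. Either single knockout can show a defect that the double lacks, possibly because the unpartnered protein misdirects signals. Taking away part of a system can thus exaggerate the need for it.

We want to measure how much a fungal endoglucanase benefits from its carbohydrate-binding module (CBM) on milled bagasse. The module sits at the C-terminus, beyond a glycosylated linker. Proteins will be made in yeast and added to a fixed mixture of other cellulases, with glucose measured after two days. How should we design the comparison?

This appendage also has two parts, and either one left alone might be a burden.

| Signalling system | Enzyme |
|---|---|
| Single knockout | CBM deleted |
| Unpartnered protein | Leftover linker |
| Double knockout | Bare catalytic domain |

The match is one of logic only, but it warns that deleting just the CBM could inflate its value. A xylanase retaining its glycosylated linker can do worse on biomass than its bare domain. Results vary between laboratories, so treat this as a possibility to test in the endoglucanase.

Build both truncations alongside the full enzyme. Unlike a gene knockout, the larger deletion borders a fold that you need, so preserve a few residues beyond the last catalytic helix and verify stability. Find equal-yield molar doses across a hundredfold titration. If retaining the linker raises the dose, report that penalty separately, and use bare domain versus full length for the net benefit.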